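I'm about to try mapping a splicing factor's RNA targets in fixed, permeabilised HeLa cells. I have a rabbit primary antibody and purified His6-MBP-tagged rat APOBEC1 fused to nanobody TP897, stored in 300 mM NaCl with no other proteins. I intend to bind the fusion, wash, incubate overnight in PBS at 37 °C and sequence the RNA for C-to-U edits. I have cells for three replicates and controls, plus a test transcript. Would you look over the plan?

The change that matters most is to take PBS out of the overnight step. Without cofactors, this fusion can lose all Sanger-detectable editing at just 75 mM NaCl, or at 25 °C, so your plan could make a sound preparation seem useless. Salt may weaken RNA binding, but the cause isn't settled.

1. After the primary antibody, bind the fusion for 1 hour on ice in PBS-based buffer. Titrate around 1 µg/mL, as both higher and lower amounts can reduce specificity.
2. Wash six times in PBS with Tween-20 and twice in editing buffer, keeping everything cold. The enzyme still works after this.
3. Incubate for 16 hours at 37 °C in editing buffer, which is 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor.
4. Check your own batch in parallel, because the evidence covers one RNA and other labs' results are mixed. Combine 1.2 µM enzyme, 0.1 µM test transcript and 2 U/µL inhibitor. Run overnight duplicates at 20, 75 and 150 mM NaCl at 37 °C, plus 20 mM at 25 °C and a no-enzyme control. Count the storage salt, since your stock adds 75 mM if it makes up a quarter of the volume, and desalt it if needed. After RT-PCR and Sanger sequencing, the warm, low-salt tubes can show about a quarter of the C converted at edited sites.
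5. Keep edit clusters found in all three replicates and subtract buffer-only clusters. Motif enrichment improves, but expect to discard over nine-tenths of clusters, possibly including real ones. Plenty of background remains, so judge enrichment against cells given no primary antibody.

Cold binding probably limits early editing, but complete shutdown is unproven. If you need that guarantee, deep-sequence a sample stopped straight after binding.

If saltier tubes edit well, use whichever working buffer suits your cells. If every tube fails, troubleshoot the protein, RNA and primers. Otherwise, stay with 20 mM NaCl at 37 °C.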